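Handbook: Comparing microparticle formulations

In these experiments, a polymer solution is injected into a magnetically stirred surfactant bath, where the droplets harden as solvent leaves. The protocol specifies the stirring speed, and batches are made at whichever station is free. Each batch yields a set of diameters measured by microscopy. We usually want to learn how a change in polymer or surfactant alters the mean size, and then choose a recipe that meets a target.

The words "whichever station is free" mean that the stirrer can change along with the recipe. Stirring breaks up the droplets, and two models at one nominal speed can give mean sizes that are about a third apart. That can exceed the effect of a moderate surfactant change.

1. **Assign one stirrer to the comparison.** This matters most, because equal settings do not guarantee equal agitation. Fix the vessel, bar and needle as well. A longer bar can give smaller, more even particles, and a wider needle slightly larger ones.
2. **Maintain a reference formulation.** Prepare three independent batches and size at least 200 particles. Repeating this after every hardware change exposes shifts unrelated to the recipe.
3. **When two stirrers are unavoidable, make every formulation on each.** Fit log(mean diameter) = formulation + stirrer + interaction. Use batches as replicates, since particles from one bath are not independent preparations.
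4. **Examine the formulation effect one stirrer at a time.** If the magnitudes differ, report both, because an average would hide that dependence.
5. **Repair comparisons in which each recipe had its own stirrer.** No analysis can untangle them, so remake at least one recipe on the other instrument and disclose both changes in the meantime. Do so even if the trend fits theory, the replicates are close, or inverse scaling with rpm implies an unbelievable speed error. None of these measures the difference between instruments.
6. **Optimize after fixing the hardware.** Start with speed and polymer concentration, which have large effects. Doubling speed roughly halves diameter. Screen several surfactant levels and view the particles, since low levels can make them large and rough.

The evidence on stirrers is slim and supports no standard correction or ranking of types. Use the reference to check yours at the working speed and viscosity. Expect less trouble when a homogenizer or microfluidic junction forms the droplets and stirring merely helps solvent evaporate.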